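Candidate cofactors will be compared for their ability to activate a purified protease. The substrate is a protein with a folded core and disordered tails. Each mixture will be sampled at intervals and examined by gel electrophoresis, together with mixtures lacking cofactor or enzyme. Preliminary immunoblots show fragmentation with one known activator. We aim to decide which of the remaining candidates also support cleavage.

A protein missing only its tail tip can look intact by antibody or internal label. Short blunt DNA, for example, activates SPRTN mainly to take about 2 kDa off histone H1's C-terminus. We will therefore place one dye at the extreme end of the preferentially cleaved tail, comparing both ends separately if that preference is unknown. After removing free dye, we will run digests on peptide-retaining gels, preserve the front and scan full lanes before staining. Any product accumulating above both controls, including the tiniest, will count as activation.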